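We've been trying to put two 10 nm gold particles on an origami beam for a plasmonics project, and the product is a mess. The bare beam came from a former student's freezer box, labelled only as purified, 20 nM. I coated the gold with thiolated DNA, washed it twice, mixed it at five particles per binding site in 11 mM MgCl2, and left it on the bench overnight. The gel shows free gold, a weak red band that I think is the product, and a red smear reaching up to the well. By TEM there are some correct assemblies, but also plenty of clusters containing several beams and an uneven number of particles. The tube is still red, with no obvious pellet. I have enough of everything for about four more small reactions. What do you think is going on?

My best bet is that the gold is bridging beams, since each particle carries many strands and can catch a second beam before its sites fill. However, that freezer stock may already be clustered, or contain leftover capture staples that compete for the gold. Poorly coated gold is less likely given the red color, though two washes can leave enough free thiolated DNA to block sites.

Before spending a reaction, run a little bare beam beside gold alone, both held overnight in 11 mM MgCl2. Image the gold, then stain for DNA. If the beam smears or shows a fast staple cloud, gel-purify the monomer, and refold if little remains. If the gold smears or turns purple, recoat it with more freshly reduced thiolated DNA.

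If both look clean, wash the gold three more times and try two reactions, at 10 and 20 particles per site, with the beam at about 1 nM. Halve the amount of beam if gold is limiting. Add the beam slowly to the gold while mixing, so that gold is always in excess. Warm to 40 °C and cool to room temperature over a few hours.

Save the other two reactions for the better condition. Even if some smear remains, you can cut out the product band and confirm it by TEM, which may also rescue your current batch.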